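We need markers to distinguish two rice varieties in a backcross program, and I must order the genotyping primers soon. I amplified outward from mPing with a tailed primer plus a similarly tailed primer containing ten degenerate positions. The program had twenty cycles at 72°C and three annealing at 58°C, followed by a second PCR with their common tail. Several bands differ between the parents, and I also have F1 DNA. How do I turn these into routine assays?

Writing these differences off as random-primer fingerprints would throw away your best marker candidates. Although rice offers many sites for the degenerate primer, three permissive cycles give it few chances to act. An mPing flank, already enriched by linear copying, requires one such rare event. Background requires two, so expect your bands to mark insertions.

First, rerun the parents and F1 without adding any cycles at 58°C, since that limit protects everything downstream. Include first-round tubes with each primer alone and reamplify them too. If the degenerate-only tube shows bands or a heavy smear, cut back to one or two permissive cycles. Save nesting for background that persists.

Next, clone parent-specific bands that reappear in the F1. Verify that each read runs past the primer through the mPing end, because the chemistry has little validation beyond one maize element.

Finally, map the flanks, design primers in unique DNA on either side, and test for filled and empty alleles in both parents. A missing display band alone does not prove an empty site.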